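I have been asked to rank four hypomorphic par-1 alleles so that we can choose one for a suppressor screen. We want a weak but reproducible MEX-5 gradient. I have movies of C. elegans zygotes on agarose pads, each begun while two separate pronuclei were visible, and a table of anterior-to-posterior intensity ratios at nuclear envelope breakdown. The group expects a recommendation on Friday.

Before ranking, I need each embryo's stage when the coverslip landed. Compression during polarity establishment can make weak mutants variable while sparing wild type, so I could discard a good allele. Two visible pronuclei do not exclude that period. With ratios hidden, I will keep only embryos mounted during maternal pronuclear migration or later, dropping uncertain cases. Replacements must polarize in the uterus, never on the pad. This precaution comes from one allele, so I will also compare means and spreads between early and late mounts. My ranking will use the late ones.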